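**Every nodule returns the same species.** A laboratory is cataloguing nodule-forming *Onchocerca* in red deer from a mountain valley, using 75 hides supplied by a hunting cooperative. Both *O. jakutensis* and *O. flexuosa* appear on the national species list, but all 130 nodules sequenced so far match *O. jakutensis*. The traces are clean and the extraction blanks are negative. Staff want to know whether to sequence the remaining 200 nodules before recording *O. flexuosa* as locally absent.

**Cause.** This pattern can arise at the moment the deer is skinned. Although both species are called subcutaneous, *O. jakutensis* nodules stick to the hide, and *O. flexuosa* nodules are largely left in the carcass's back-muscle fascia. Even a deer with both can supply a hide with just one. The remaining 200 nodules came from the same surface, so sequencing them cannot establish absence.

**Remedy.** Visit the cooperative during skinning and examine matched hides and untrimmed carcasses, whether or not they show lumps. Cover the inner hide, particularly the lower back and thighs, and the carcass fascia between shoulder blades and sacrum and on the thighs. Label nodules by animal, surface and region, and identify both sets by morphology plus cox1 or nd5. Compare species by surface, since the separation may vary with skinning technique.

**If the carcasses are gone.** Score them as unexamined and give the proportion of hides with confirmed *O. jakutensis*. State that *O. flexuosa* was not adequately sampled and may still be common. Apply no upper prevalence limit or correction factor.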